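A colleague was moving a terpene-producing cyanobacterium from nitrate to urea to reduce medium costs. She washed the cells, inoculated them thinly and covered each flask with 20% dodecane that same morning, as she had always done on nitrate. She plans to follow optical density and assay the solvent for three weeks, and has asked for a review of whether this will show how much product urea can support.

Her setup could underestimate it. Dodecane that is nearly harmless on nitrate can inhibit dilute urea cultures, and the lost growth can cost more terpene than early trapping saves. She should restart with triplicate flasks on both nitrogen sources, giving them dodecane immediately, after 72 hours or never. Dividing each overlaid culture's growth by that of its solvent-free control separates solvent injury from poor growth on urea. If the cells are sensitive, she should let them grow first, choosing the timing by total product per culture volume. The 72-hour starting point rests on just one strain.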